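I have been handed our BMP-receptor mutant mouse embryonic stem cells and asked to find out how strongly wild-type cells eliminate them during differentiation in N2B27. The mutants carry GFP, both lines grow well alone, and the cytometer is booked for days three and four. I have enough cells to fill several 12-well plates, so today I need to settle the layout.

My habit would be to seed heavily for more contact, but crowding can protect these mutants. Killing requires extracellular proline, which represses the stress response sustaining them, and packed wells probably exhaust it.

I will therefore start low, with 40,000 of each genotype per well, monocultures at 80,000, and a fixed volume of medium containing about 0.2 mM proline, changed daily. Elimination is 1 − (mutant fold expansion mixed / mutant fold expansion alone). Labs disagree about density, so I will also try half and double, keeping whichever eliminates best while monocultures stay healthy.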